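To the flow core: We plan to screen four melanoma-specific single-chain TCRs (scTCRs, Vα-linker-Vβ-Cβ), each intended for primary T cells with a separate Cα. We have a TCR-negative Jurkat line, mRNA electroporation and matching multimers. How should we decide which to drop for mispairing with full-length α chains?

Reply: Your test cells lack molecules that the destination cells contain. A protein offered only one partner often takes it, even if it would seldom do so given a choice. In T cells, β chains capture α while your Cα competes for the scTCR. In your line, nearly any lone α will bring the scTCR to the surface, so that test could cost you good constructs.

Reject only on mispairing that survives competition. Send us each scTCR alone, with Cα, with α, with α plus β, and with α plus Cα, with and without β. Use the parental α and several unrelated human ones, and a nonparental β from another Vβ family. We will read mispairing by the scTCR's Vβ where Cα is absent, and use multimer throughout.

Please also send versions silenced by a CDR3α point mutation, which with Cα must reach the surface without binding multimer. Binding restored by intact parental α then shows true Vα replacement.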